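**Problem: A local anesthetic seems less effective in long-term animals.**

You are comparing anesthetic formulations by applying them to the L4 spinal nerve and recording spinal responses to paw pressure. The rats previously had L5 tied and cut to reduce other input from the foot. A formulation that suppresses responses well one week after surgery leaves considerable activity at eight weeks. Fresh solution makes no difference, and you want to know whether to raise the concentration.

**Possible cause:** This pattern can arise when L5 axons sprout proximal to the suture, skirt it and reenter the sciatic nerve. The new route can conduct by two weeks and supply the paw by three to four. Its impulses never cross the treated L4 segment, so even a perfect block can look incomplete.

**Main remedy:** Eliminate that route before changing the dose. Measure responses without anesthetic, free the L5 stump, and cut it together with all regrowth where it was first injured. Take a new baseline before applying the formulation. This matters because the cut can stop most spontaneous L5 discharge, and any resulting change in spinal excitability could pass for a drug effect.

**Checks:**

1. Calculate the earliest arrival in days as the distance in millimeters divided by 4. Skin 92 mm away could be reached in about 23 days, so first-week paw tests should be unaffected.
2. Before cutting, look at the ligature's ventral aspect through a dissecting microscope. A clear strand, which whitens with age, can run past an intact knot.
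3. Finish the session by recording from centrally cut L5 dorsal root filaments of 30–50 µm. Cover most of the root while stimulating the sciatic nerve and probing the paw. Evoked spikes mean that a connection remains. Use separate rats for this destructive test if you want to demonstrate the original bypass, and distrust fiber classes based on velocity during remyelination.
4. In future batches, put DiI into the paw right after transection and check the L5 ganglion for labeled neurons at the assay age.
5. For accompanying withdrawal tests, hold the site constant within L4 territory and acknowledge possible mixed input from about three weeks. Dermatomes overlap, and thresholds cannot identify the route.

**Limits:** Regrowth may differ between surgeons. If activity persists after verified L5 disconnection, investigate incomplete block and other intact nerves.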